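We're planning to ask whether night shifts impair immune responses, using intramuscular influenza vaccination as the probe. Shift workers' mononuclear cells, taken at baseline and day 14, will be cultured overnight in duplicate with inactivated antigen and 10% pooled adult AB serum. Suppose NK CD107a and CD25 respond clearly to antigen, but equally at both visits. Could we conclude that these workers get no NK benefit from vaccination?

Consider what your two visits have in common. If a shared ingredient sets the size of a response, equal readings are likely whether or not the people have changed.

Your shared ingredient is the pool's anti-influenza IgG. It can sustain both markers from the outset, so well-rested vaccinees might give the same flat result, and you would be blaming night work for a property of your medium. Flat CD25 wouldn't establish poor T cell help either, because it relies on IgG and type I interferon without detectably requiring IL-2.

Include day workers, and test the two routes separately. For antibodies, compare CD107a on the same baseline cells given each person's pre- and post-vaccination plasma, keeping vaccine types apart. An increase is possible, though decreases occur too. For cells, compare IFN-γ between visits in intact and protein G-depleted portions of one serum lot, stratifying by cytomegalovirus status because carriers may show little boost. Reports are inconsistent across labs, so verify that depletion reduces CD107a and CD25 but leaves IFN-γ.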